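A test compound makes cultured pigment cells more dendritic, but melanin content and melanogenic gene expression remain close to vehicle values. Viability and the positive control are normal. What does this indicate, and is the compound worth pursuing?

The compound probably affects the cytoskeleton, perhaps through Rho/ROCK or Rac, without stimulating melanin synthesis on its own. It merits one more round, because dendrites help deliver pigment to keratinocytes, and it might boost synthesis given the keratinocyte signals that monocultures lack.

- Test melanosome transfer in a melanocyte and keratinocyte co-culture for 48 to 72 hours, scoring PMEL-positive keratinocytes against vehicle and forskolin.
- If these are B16F10, repeat the melanin and gene measurements at 72 hours with the highest αMSH dose that does nothing alone (titrate around 0.2 nM). A rise only with the combination indicates a potentiator.
- Wash the compound out and image for 24 hours. Reversible outgrowth is encouraging, whereas a shrinking cell body that leaves strands behind suggests stress.
- Measure melanin in both cells and medium at about five days, in case you missed secretion or a slow response.

If transfer or melanin increases, confirm in pigmented reconstructed epidermis. If neither rises, even with αMSH, move on.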